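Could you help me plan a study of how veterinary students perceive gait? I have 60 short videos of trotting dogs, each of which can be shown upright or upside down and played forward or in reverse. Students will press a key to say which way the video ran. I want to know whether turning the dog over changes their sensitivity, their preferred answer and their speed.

Show upright and inverted dogs in separate blocks, with a break between them, and start half the students on each orientation. An upside-down dog already looks wrong, so in a fully shuffled session students may partly equate upright with "forward". Orientation switches may also slow inverted trials disproportionately. You could then mistake effects of your trial order for facts about gait perception.

Use the same videos in both blocks, randomize equal numbers of forward and reversed trials within each, and accept answers after playback ends.

For each student and orientation, find the proportion of "forward" answers to forward videos (H) and reversed videos (F). With z as the inverse cumulative normal, sensitivity is d′ = z(H) − z(F) and criterion is c = −[z(H) + z(F)]/2. Negative c means a preference for "forward". Compare d′, c and log reaction time across orientations, test each c against zero, and check for dependence on block order.

This advice rests on limited evidence from faces and is untested with dogs. To check it, randomly assign students to blocked or shuffled sessions of equal length and test whether the orientation effects differ.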